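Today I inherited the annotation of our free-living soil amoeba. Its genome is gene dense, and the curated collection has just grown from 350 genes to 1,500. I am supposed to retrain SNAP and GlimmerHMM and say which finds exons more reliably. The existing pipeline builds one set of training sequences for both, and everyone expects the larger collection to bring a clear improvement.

That shared input could bias my verdict, because it fixes one flank length for two programs. GlimmerHMM seems to tolerate long flanks, whereas SNAP can shed something like ten exon points. The penalty appears to grow with the training set, so it could swallow our expected gain. This is not established for every protozoan, so I should measure it here.

I'll save one chromosome for the verdict and withhold other genes for tuning. The rest get written out three times, with 250, 500 and 1,000 bases at each end, with offsets corrected and gene lists matched. After training both programs on all three, I'll predict the tuning chromosomes and judge only the curated start-to-stop intervals. Exons matching at both edges, as fractions of the reference and predicted totals, give me sensitivity and specificity.

Each finder then gets its own best length, provided that choice survives resampling the training genes. Only then will I compare the two, once, on the saved chromosome. The next batch of curation means checking again.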